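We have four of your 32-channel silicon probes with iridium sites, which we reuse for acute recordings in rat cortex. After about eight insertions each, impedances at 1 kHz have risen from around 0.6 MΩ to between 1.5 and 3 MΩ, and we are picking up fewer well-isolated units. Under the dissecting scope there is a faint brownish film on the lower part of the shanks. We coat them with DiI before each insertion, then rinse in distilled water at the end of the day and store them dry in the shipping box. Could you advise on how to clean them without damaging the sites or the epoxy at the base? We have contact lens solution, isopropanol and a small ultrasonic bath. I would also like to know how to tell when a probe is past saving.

The film is probably dried protein and DiI, which is often removable. Soak only the shanks in enzymatic contact lens cleaner or 1% Tergazyme for one to two hours at room temperature, or overnight if stubborn. Ordinary multipurpose lens solution is much less effective.

Rinse in distilled water, dip in isopropanol for a minute to remove the DiI, and rinse again, keeping the epoxy clear throughout. Skip the ultrasonic bath, which can crack shanks and damage bonds. In future, rinse and soak straight after withdrawal, before anything dries.

Then remeasure in saline, aiming for under about 1 MΩ. Retire a probe if it is cracked, or if the sites you need stay above roughly 2 MΩ, remain noisy or yield few units after two or three cleanings.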